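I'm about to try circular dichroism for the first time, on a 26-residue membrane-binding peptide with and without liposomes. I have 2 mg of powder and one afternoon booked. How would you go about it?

I'd measure the peptide in buffer, then at a few lipid ratios, each with its own blank. Your 2 mg is plenty, as each sample needs only about 30 µg.

- Beforehand, make a stock near 1 mg/mL. Measure its concentration by absorbance at 280 nm if it contains tryptophan or tyrosine, or at 205 nm otherwise, since powder weight overestimates peptide.
- Use 10 mM sodium phosphate at pH 7.4, with NaF if you need salt. Avoid chloride, HEPES and DMSO, which absorb strongly.
- Prepare liposomes the day before, sonicated or extruded at 50 to 100 nm to limit scattering. POPC with 25% POPG suits a cationic peptide.
- Purge with nitrogen for 20 minutes, then use 300 µL of 30 µM peptide in a 1 mm quartz cuvette.
- Scan from 260 to 190 nm at 50 nm/min with 1 nm bandwidth, averaging three to five scans.
- Try lipid-to-peptide ratios of 10, 25 and 50, allowing ten minutes for binding.

Watch the detector voltage and discard data above the instrument's limit, often about 600 V. Subtract the blanks and convert to mean residue ellipticity. A minimum near 198 nm indicates disorder, minima at 208 and 222 nm indicate helix, and one near 218 nm suggests sheet.

If the liposomes turn cloudy, 30 mM SDS or 50% trifluoroethanol will show folding propensity, though neither proves bilayer binding.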